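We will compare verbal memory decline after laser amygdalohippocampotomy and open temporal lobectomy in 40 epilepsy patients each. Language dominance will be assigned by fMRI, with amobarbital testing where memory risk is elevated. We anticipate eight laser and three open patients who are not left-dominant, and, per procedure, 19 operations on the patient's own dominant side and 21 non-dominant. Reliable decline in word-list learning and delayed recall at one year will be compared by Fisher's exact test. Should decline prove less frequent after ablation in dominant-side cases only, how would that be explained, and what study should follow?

The likeliest explanation would be that ablation spares tissue supporting verbal memory, and the next study should be a larger prospective multicentre comparison of dominant-side operations, randomised where feasible.

Both procedures damage the hippocampus, but lobectomy also removes anterior temporal cortex and interrupts its white matter connections. These matter most for word learning in the language-dominant hemisphere, so little difference is expected on the other side.

Could the extra atypically lateralised patients favour the laser group? Operations are classified by each patient's own dominance, which removes the main source of such bias. Even if all five extra patients fell in the dominant-side group and were fully protected, they would account for only two or three fewer declines at an assumed 50% risk. A significant Fisher's test with 19 per arm needs a gap of roughly six or seven, so the imbalance is an unlikely explanation.

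The follow-up should stratify by baseline memory and hippocampal sclerosis, test the procedure-by-side interaction if non-dominant cases are included, and measure seizure freedom alongside memory.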